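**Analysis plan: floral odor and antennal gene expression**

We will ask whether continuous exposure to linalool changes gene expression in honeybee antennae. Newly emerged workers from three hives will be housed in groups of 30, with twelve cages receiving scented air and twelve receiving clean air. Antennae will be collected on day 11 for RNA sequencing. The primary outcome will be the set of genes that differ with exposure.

The sampling day falls after day 8, by which time caged workers have divided into nurse-like and forager-like states, even without light. In the brain, these states differ in roughly tenfold more genes than microbiota treatments do, whereas gut expression barely differs by state. Neither result tells us the size of the effect in antennae, so we will not rely on age alone to make the groups comparable.

We will draw bees randomly from every cage, record weights and blind hypopharyngeal gland scores, and freeze antennae and carcasses individually at −80°C. Gutted thoraxes and abdomens will be extracted in hexane for ten minutes, and the extracts reduced to about 100 µL for gas chromatography–mass spectrometry. Relative hydrocarbon peak areas will be clustered (Euclidean distances, Ward's criterion) with those of nurses and returning pollen foragers from our hives.

If caged bees join both references, we will try choosing antennae so that states are balanced across exposures. Because the gain is unproven, and any odor effect acting through state would be lost, our first sequencing batch will be a small balanced pilot.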